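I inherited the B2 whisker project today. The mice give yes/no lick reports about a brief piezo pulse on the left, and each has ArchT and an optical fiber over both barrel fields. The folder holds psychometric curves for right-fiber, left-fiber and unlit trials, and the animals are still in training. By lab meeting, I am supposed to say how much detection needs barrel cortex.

Ordinarily I would subtract the ipsilateral curve from the contralateral one, but that assumes ipsilateral silencing does nothing. It can encourage "yes" just as contralateral silencing encourages "no," so I would be counting two biases as lost touch.

I need new sessions mixing right, left and both fibers at equal power per site, each judged against unlit trials. Since other labs get inconsistent results, I'll check that false alarms split unilaterally and normalize bilaterally. Only then will I call the bilateral drop in psychometric slope the sensory contribution. I should expect something small.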